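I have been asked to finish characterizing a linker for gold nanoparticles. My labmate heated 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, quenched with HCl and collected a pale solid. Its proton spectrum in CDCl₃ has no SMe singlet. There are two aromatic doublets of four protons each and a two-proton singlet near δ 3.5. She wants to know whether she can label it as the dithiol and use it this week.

These conditions make me check where the sulfurs sit. When methylthio groups occupy the 2 and 2′ positions of a biaryl, hot thiolate can expel one sulfur and close the molecule to a dibenzothiophene. With that kind of substrate, I would count sulfurs before thinking about oxidation state.

Her substrate is the 4,4′ isomer. Its sulfurs are at opposite ends of the molecule, and neither can bridge the positions next to the biaryl bond. That closure is unavailable, so I can read this as an ordinary demethylation.

The missing SMe singlet shows that the methyl groups are gone. The two doublets fit equivalent para-substituted rings, and the singlet near δ 3.5 is where I expect an aryl SH. Its integral of two against eight aromatic protons fits two free thiols per molecule.

I will assign the solid as biphenyl-4,4′-dithiol and complete our routine characterization. She can go ahead with the nanoparticles. I will store it cold under nitrogen, since air can gradually link the molecules through disulfide bonds.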